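Dear student,

A western blot for the KPI domain of amyloid precursor protein is often meant to measure how much of that protein the brain secretes. Unfortunately, the full-length form carries the same domain and migrates almost alongside the secreted one. Unless it is excluded with another antibody, the band can overstate secretion.

People making antibody Fab fragments have similar trouble. Two heavy chains sometimes pair with each other, giving a molecule of the right size that cannot bind antigen. The gel looks pure, and it takes an accurate intact mass to reveal the mixture. Both groups see a position and supply the identity they expected. That brings me to your plan.

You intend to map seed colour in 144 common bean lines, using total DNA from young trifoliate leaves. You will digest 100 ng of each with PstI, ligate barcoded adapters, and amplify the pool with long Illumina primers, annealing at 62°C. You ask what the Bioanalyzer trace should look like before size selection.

Your trace also sorts by size alone, so it cannot distinguish products of similar length and different origin. Be prepared for a broad library and a sharp, dominant peak near 90 bp. "Primer dimer" will come to mind as readily as "secreted protein" or "correct Fab", and you could lose weeks replacing good reagents.

That peak most likely depends on mitochondrial DNA in your extract, to which the primers apparently anneal in part. Unlike the stray proteins, it multiplies during the assay at your library's expense, so identifying it isn't enough.

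Suspend the frozen, ground leaf in 100 mM Tris-HCl at pH 8, 50 mM NaCl, 0.5% Triton X-100 and 1% beta-mercaptoethanol. Spin at 200 g for 10 minutes, discard the supernatant with its organelle DNA, and extract the pellet. Amplify for about 24 two-step cycles of 95°C and 72°C, 20 seconds each. The peak should shrink or vanish while the broad distribution remains.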